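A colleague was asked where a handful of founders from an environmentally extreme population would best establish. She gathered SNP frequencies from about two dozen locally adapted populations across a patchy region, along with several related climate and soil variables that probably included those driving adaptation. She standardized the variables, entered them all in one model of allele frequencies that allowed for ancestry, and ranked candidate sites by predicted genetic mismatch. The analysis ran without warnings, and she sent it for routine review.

Most people would start with a single joint model, as she did, because the geometric genomic offset tolerates redundant predictors in theory. That property depends on accurate coefficients. Two dozen populations give little information for splitting effects among correlated variables, and the resulting ranking can be poorer than one based on environmental distance alone.

She should refit using one latent factor mixed model for each variable, keeping all filtered SNPs and taking the number of factors from a genetic principal component analysis. The effect vectors then go side by side in a matrix B, with one row for each of L SNPs. Each site's offset is dᵀBᵀBd/L, off-diagonal terms included, where d is its standardized environmental difference from the source. Smaller offsets suggest better prospects. Shared effects will be counted repeatedly, but here that is likely to do less harm than the joint model's noise.

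This advice rests on simulations. She should also rank sites by squared Euclidean distance and by jointly fitting environmental principal components covering about 95% of variance, then flag any disagreements.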